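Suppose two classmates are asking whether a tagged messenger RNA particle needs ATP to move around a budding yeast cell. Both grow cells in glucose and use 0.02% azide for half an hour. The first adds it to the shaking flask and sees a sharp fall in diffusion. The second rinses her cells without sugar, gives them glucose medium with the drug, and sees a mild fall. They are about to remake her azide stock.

Both stocks may be fine. You might expect rinsing to add stress, but it protects mobility, and direct addition gives roughly double the slowing. Direct addition also acidifies the cytosol more, which is a likely but unproven explanation. So delivery is a variable, just as dose is. They should split one culture, run both procedures from one stock at the same medium pH, and measure diffusion, ATP, cytosolic pH and volume against untreated cells. Then they should match the acidification using sorbate, which largely spares ATP. If that reproduces the slowing, their azide result does not establish ATP-driven motion.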